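A tenth of full eyelid closure can count as a learned blink in mice. That admits stray movements, which form more of a poor learner's detections and make its timing look scattered. Adjusting for blink size helps to untangle the average timing.

I've also been reading about air-exposed lung cultures. Some lines sit under deeper liquid, which possibly delays deposited particles and gets mistaken for sluggish cells. In each case, something besides the advertised property moves the number.

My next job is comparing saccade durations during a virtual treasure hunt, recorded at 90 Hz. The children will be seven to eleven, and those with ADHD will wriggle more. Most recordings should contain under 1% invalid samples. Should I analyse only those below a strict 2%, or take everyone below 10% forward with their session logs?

Either cutoff leaves room for one group to be tracked worse. Missing samples are my stray movements, or my liquid depth. With about five samples per saccade, a gap probably shortens the measured event, so I could report briefer saccades in ADHD that the eyes never made. A stricter blink threshold removes the offending movements, whereas mine would only remove children and could leave the rest unbalanced.

I'll keep everyone below 10%, check that the groups' losses overlap, and report fits with and without percent invalid samples as a continuous covariate. Even small losses that ADHD itself causes need this, because their effect may be recording error.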